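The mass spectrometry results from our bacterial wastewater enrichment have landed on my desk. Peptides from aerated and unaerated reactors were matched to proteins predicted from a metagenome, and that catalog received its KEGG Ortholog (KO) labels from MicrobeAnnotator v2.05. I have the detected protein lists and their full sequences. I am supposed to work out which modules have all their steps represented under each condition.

A confident peptide match tells me that a protein was present, but its function still comes from the catalog. That catalog was labeled by a program that takes any hit to a KOfam profile with no bit score threshold. Tightening the peptide false discovery rate would leave those bad labels completing modules.

My main task is therefore to join the labels to the matching KOfam metadata and erase every KO with a nonnumeric threshold. Getting one back requires scoring the profile's founding sequences and showing that my protein reaches their minimum. Failing that, I cannot assess the modules needing it.

Hits that clear real thresholds stay. For unlabeled proteins, I will search the full sequences and shortlist hits at e-value 1e-5 or better with half the threshold score or more. Only a shortlist containing one distinct KO yields a label. Each detected protein then contributes its lowest e-value accepted hit to its reactor's completeness.

Support for these rules is computational and comes from bacterial genomes, so I will manually align the proteins that separate the two conditions.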